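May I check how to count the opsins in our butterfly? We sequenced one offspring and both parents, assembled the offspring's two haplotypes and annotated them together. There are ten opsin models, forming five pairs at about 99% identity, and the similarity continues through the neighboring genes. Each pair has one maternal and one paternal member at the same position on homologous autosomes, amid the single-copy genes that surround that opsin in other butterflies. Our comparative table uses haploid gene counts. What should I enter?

Enter five, after routine checks. Similarity extending through neighboring genes deserves investigation when the same block recurs at unrelated sites, because it can be a large integrated virus carrying a host-like gene. Your pairs occupy matching maternal and paternal positions in conserved butterfly sequence. They are alleles, and their flanks match because the chromosomes are homologous. There is no reason to reconstruct a viral element.

Align the two haplotypes and record each pair under one locus name. Map the offspring's reads to one haplotype alone, and confirm that each opsin has about the usual autosomal depth. A doubled value could indicate a collapsed duplicate. Search both haplotypes with opsin proteins for missed genes, and check the models for splits and broken reading frames.

Then take one representative per locus for the gene tree, keeping the other sequence as allelic variation. Make sure the other species are also counted per haploid genome. If nothing changes, report five opsin loci, each assembled on both haplotypes.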